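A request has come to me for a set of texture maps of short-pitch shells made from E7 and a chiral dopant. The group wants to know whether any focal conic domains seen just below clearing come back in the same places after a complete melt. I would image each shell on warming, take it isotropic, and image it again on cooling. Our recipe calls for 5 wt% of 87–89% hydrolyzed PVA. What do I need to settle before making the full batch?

I need to know whether these shells survive the return. In this PVA solution, short-pitch 6OCB-1-ene/RM257/S5011 shells tolerate heating but burst within seconds of cooling from isotropic to cholesteric. The version with HDDA stays intact with 98% or 99+% hydrolyzed PVA. For E7, survival is unsettled.

Normally I'd simply default to at least 98%. Here that is costly, because high hydrolysis largely or entirely suppresses the very domains I'm meant to map. A small trial is therefore worth the time.

I'll count intact shells in our usual solution, heat until they are fully isotropic, cool at my intended imaging rate, and count again. Counting while they are hot would miss the failure. If they survive, I keep the recipe.

I should be prepared for them to burst, though. In that case I'll repeat with 98+% PVA at matched molar mass and concentration, expecting any survivors to show color, irregular texture and few domains. Unless that gives me both whole shells and domains to map, I'll drop the melt comparison and make the maps in 87–89% PVA, staying below clearing.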